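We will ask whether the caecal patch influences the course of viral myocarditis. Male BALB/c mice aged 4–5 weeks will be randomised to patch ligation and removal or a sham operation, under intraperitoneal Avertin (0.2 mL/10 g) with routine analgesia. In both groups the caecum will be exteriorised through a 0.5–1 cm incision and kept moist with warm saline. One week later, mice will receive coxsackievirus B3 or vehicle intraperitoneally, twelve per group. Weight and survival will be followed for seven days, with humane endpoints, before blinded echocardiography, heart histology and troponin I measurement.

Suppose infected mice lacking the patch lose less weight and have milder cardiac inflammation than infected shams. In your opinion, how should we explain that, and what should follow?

Avertin can irritate the peritoneum, where the virus will later be delivered, while exteriorisation, saline and analgesia can affect gut motility or inflammation. All are shared with the shams, so they are poor explanations for a group difference. Lingering postoperative illness is also unlikely to account for it. Young mice generally resume growth within days, poorer recovery would more readily worsen weight loss, and starting weights and vehicle groups would expose a substantial effect.

The ligature and cut stump are not shared. They could recruit peritoneal macrophages that intercept some inoculum. However, a small, sealed wound a week old would need to add considerable antiviral protection beyond that from laparotomy and caecal handling. That is less likely than an effect of losing the lymphoid tissue, unless necropsy shows leakage or abscesses.

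The best reading is that removing the caecal patch lessens disease, suggesting that the patch normally promotes myocarditis in this model. The mechanism remains open. Early cardiac and pancreatic viral loads, with cardiac immune-cell profiling, should follow to distinguish reduced infection from reduced immunopathology. Microbiota analysis and a comparable resection of non-lymphoid caecum would then refine the explanation, while echocardiography and troponin would show whether the benefit extends to function and injury.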